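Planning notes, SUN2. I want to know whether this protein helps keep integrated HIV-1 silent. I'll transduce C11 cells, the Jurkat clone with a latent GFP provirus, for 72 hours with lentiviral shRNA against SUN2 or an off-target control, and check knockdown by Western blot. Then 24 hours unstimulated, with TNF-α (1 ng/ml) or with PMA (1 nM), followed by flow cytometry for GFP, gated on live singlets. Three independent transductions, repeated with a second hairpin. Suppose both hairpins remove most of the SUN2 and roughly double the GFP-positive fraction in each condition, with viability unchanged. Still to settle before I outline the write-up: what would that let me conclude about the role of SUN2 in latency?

Two hairpins that both deplete SUN2 and give the same phenotype make an off-target explanation unlikely. Unchanged viability and gating on live singlets also argue against dying cells inflating the GFP-positive fraction. An increase without stimulation bears directly on maintenance of silence, while the increases with TNF-α and PMA indicate that SUN2 also limits induced expression.

Lentiviral transduction could itself disturb latency within 72 hours. However, the control cells undergo the same treatment, so this would explain the result only if both SUN2 preparations repeatedly delivered substantially more stress than the control. At comparable vector doses, with viability unchanged, that is unlikely.

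The other concern is that C11 is a single clone, with one proviral setting in a dividing, transformed cell. A nuclear envelope protein could plausibly matter more at some integration sites than others, and repeated transductions do not sample that variation. This cannot create a false difference within C11, since both groups share the same background. It limits how far the finding extends, and would undermine only a claim about latently infected cells generally. Such a claim would need other clones or a polyclonal model, and ultimately primary CD4 T cells.

The result would support the conclusion that SUN2 helps keep the integrated HIV-1 reporter silent in C11 cells and restrains its reactivation by TNF-α and PMA. The write-up should give absolute percentages, because doubling a low baseline leaves most cells silent and makes SUN2 one contributor among several. A similar fold change in all three conditions is consistent with a general restraint on expression, without demonstrating a specific interaction with either stimulus. Whether SUN2 acts directly at the provirus, through nuclear organisation or through cell signalling would remain open.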